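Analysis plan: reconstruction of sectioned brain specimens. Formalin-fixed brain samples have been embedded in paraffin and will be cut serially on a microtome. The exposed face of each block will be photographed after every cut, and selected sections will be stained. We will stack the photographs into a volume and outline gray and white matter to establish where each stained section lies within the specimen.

Illumination will be settled before the series begins, since removed faces cannot be photographed again. Face-on imaging is unsuitable because translucent wax reveals underlying tissue.

We will place a broad, uniform light and the camera on opposite sides at Brewster's angle, arctan(n) for refractive index n, about 57° from normal. A polarizer will pass the s-polarized reflection. This is only the starting position, as it isolates the surface but yields faint anatomy dominated by knife marks.

On a face containing both tissue classes, we will raise the light a few degrees and aim it downward, leaving camera and polarizer untouched. No universal offset is established, so we will try several and fix the one with the best contrast and negligible buried tissue. Residual stripes will be accepted, because an offset that erases them readmits deeper structures. Gray and white matter will then be identified anatomically, as their brightness order can reverse.

Frames will be corrected for foreshortening, aligned and destriped. Because support for this lighting is qualitative, we will inspect orthogonal views for depth smearing and check boundaries against stains.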